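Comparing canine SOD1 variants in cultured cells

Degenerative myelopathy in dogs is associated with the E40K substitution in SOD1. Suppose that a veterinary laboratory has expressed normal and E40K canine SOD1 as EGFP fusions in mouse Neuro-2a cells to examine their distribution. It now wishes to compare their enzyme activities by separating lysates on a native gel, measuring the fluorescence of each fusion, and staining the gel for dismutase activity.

An activity stain reveals the host's enzyme along with the introduced one, so the tag must carry the fusion clear of the host band. Extra mass does not guarantee this, because native mobility also depends on charge and shape. Human SOD1-EGFP migrates too close to mouse SOD1 for accurate densitometry on 7.5% Tris-glycine gels, whereas SOD1-tdTomato separates adequately. Fluorescence gives no warning of overlap, yet host spillover equal to the fusion's activity would roughly double the estimate.

The sensible starting tag for activity work is therefore tdTomato, with EGFP reserved for imaging and denaturing immunoblots. The evidence is qualitative and concerns human fusions in one cell line and gel system, so canine fusions need their own test. Run untransfected lysate and an inactive fusion beside the samples, and adjust gel percentage or run length until neither clears the stain at the fusion positions.

Then, within the linear range of both signals, divide background-subtracted fusion clearing by matching fluorescence and normalize to the normal canine fusion. This gives activity per soluble fusion, which depends partly on copper loading.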